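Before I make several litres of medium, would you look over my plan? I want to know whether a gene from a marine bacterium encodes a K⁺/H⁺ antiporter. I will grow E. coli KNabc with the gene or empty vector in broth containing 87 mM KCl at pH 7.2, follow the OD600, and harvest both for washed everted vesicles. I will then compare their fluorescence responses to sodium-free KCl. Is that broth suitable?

Yes, it is. You would omit KCl if you were judging antiport by growth versus no growth at pH 8.0, because the supplement lets KNabc negatives grow there. Your cultures are at pH 7.2 and only have to supply membranes, so you want the vector strain to grow well too. The usual 87 mM is fine for that, and your answer will come from the transport measurement. Make the broth as planned, harvest both strains at similar densities, and prepare their vesicles side by side.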